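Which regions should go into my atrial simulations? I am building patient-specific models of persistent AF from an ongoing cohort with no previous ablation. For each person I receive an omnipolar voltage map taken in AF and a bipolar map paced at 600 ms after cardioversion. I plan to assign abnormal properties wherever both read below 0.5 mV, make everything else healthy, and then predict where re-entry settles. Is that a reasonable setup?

That would model rate-dependent tissue as healthy. Around 90% of AF zones that look normal during slow pacing can be expected to turn low again near AF rates, which are the rates you simulate. Ask for an additional pre-ablation bipolar map at 250 ms, with 1:1 capture and identical catheter, settings and pacing site. Represent zones separately as fixed (low at 600 ms too), functional (low at 250 ms but not 600 ms) or unconfirmed (normal at both). Without that map, treat vanished zones as indeterminate and simulate them both ways.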